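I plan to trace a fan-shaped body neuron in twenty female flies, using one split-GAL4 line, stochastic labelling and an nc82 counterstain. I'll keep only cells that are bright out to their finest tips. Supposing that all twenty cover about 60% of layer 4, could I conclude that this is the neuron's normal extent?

Most people would worry about faint branches, but your brightness criterion makes those unlikely. My concern is that every specimen is labelled in the same way while alive. A label can change its target, and replication then repeats the change. Fluorescent beacons used to count RNA in living cells can raise the amount of that RNA, probably by stabilising it.

Here the driver is the label. It happens that a split-GAL4 line can apparently truncate arbors, possibly through toxicity, so your 60% could be an underestimate.

Check whether known cell types are shorter in your line than in others. Then find your neuron with a driver sharing neither hemidriver, keeping the reporter and protocol constant, and identify it by soma, tract and other arbors. Accept 60% if it recurs there. Until then, report it as specific to your line, and model both partial and full coverage.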